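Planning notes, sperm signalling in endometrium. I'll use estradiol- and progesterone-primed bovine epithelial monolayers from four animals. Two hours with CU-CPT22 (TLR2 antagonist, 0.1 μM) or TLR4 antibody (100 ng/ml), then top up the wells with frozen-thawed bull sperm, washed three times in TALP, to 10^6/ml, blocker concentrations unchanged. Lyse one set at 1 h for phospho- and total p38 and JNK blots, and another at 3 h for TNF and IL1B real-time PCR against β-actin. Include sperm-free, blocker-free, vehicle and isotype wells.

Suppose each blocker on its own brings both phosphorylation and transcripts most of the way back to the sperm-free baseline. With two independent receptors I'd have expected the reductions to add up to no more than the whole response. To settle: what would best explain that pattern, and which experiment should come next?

The obvious reading is that TLR2 and TLR4 are both needed for most of the response. Reductions only have to sum to 100% or less if each receptor supplies a separate, additive share. These two both feed through MyD88 and TAK1 to p38 and JNK, so losing either could drop a weak stimulus below a shared threshold. They could also work in one receptor complex, or in sequence. Loss of phosphorylation at 1 h puts the interdependence at or above the kinases.

The blockers are still present when the sperm go in, so could both simply be slowing the sperm and reducing contact? That would require a small molecule at only 0.1 μM and an unrelated antibody at roughly 0.7 nM each to disable most of the stimulus within the first hour. Sperm can carry TLRs, but blocking these is not expected to stop the flagellum, and so little antibody is unlikely to cause extensive agglutination. Impaired motility is a poor explanation for two large, matching effects. The vehicle and isotype wells cover solvent and nonspecific immunoglobulin effects.

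The useful next question is whether the receptors depend on each other generally or only when responding to sperm. I'll stimulate primed monolayers from the same four animals with Pam3CSK4 for TLR2/1, ultrapure LPS for TLR4, or sperm, each with neither blocker, either one or both, keeping the same readouts. I'll also combine the two agonists at low doses.

If each blocker inhibits only its own agonist but both inhibit sperm, that supports joint engagement by sperm. Synergy between the low-dose agonists would favour a shared downstream threshold. Cross-inhibition would suggest receptor coupling or imperfect selectivity, which knockdown could separate.

The working conclusion is cooperative TLR2 and TLR4 signalling in the epithelium, with a physical complex still unproven. The agonist and blocker comparison comes next.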